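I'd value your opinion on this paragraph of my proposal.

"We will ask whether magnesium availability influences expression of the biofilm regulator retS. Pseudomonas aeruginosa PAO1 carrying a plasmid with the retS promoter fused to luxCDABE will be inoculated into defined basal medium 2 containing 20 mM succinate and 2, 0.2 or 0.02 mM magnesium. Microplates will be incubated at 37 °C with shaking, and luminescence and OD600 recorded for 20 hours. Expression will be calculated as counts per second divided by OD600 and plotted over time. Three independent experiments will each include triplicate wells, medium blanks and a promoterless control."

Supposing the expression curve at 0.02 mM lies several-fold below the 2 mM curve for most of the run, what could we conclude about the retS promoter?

A lower ratio means less light per unit of biomass, so the question is whether anything besides promoter activity could produce a sustained, several-fold difference.

Unequal growth is the first candidate. At 0.02 mM magnesium, PAO1 can grow substantially, although it may slow earlier and reach a lower density. Dividing by OD600 accounts for the biomass difference, and slower growth by itself dilutes the reporter less, tending to raise the ratio. Mismatched growth phases could shift a peak or distort the late readings, but would hardly hold one curve several-fold lower for most of the run. Replotting the existing data against OD600 would show this. Aggregation in low magnesium may add noise to the density readings, but would have to inflate them several-fold to explain the result, which is unlikely.

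The second candidate is the light reaction, which needs ATP, reducing power and oxygen. Severe starvation could dim it, and a promoterless control would not reveal that. However, growing cells keep internal magnesium far above the external concentration, and succinate and shaking are common to all conditions. A large metabolic penalty is therefore plausible mainly after growth stops, rather than throughout the experiment.

The reasonable conclusion is that retS promoter activity is reduced under magnesium limitation, provided the signals exceed the promoterless background. An intermediate curve at 0.2 mM would strengthen this, although a threshold response is also possible. The result would not identify the regulator responsible, establish direct repression, or show that RetS protein or biofilm formation changes.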